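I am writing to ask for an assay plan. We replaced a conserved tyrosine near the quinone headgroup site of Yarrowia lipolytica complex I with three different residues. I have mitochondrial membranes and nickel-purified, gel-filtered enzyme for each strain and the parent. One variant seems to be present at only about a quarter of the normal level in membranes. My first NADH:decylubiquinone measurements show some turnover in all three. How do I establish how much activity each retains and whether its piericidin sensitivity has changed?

The most important change is to use deamino-NADH (dNADH), even for the purified samples. Yarrowia contains a second NADH:quinone oxidoreductase, NDH2, which sometimes persists through both columns. It can make an inactive variant seem both functional and piericidin-resistant, but it barely oxidizes dNADH. Its amount varies too much for a standard correction, and subtracting inhibited rates could conceal real resistance at this site.

1. Examine each purified sample on an SDS gel. Send any unexpected band near 60 kDa for mass spectrometry.
2. Make up 20 mM Tris-HCl, pH 7.5, with 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and hold it at 32 °C.
3. Set up purified enzyme at 0.5 µg/mL with 200 µM decylubiquinone, both with and without 1 µM piericidin A.
4. Initiate with 200 µM dNADH, and include matching NADH wells. Uninhibitable activity confined to the NADH wells indicates NDH2.
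5. Follow A340 − A380 and fit the straight portion. Calculate µmol/min/mg as |ΔA/min| ÷ (4.81 mM⁻¹ cm⁻¹ × cm of path × mg/mL of enzyme).
6. Compare the dNADH rates with those of the inhibited parent. A rate that matches this level and does not drop with piericidin is background. One that stays well above it with inhibitor suggests resistance, which you should confirm by titration.
7. Measure content separately through the flavin-site reaction, using 100 µM dNADH and 500 µM APAD⁺ with piericidin, plus alamethicin for membranes. Follow A400 − A450, using 3.16 mM⁻¹ cm⁻¹.

Be especially careful with your low-abundance variant. Correcting its membrane rate for content multiplies the background by four, so first show that the uncorrected dNADH rate exceeds that of inhibited parent membranes. Otherwise, report no detectable activity.

If a variant proves inactive, obtain spectroscopic or structural evidence before calling the tyrosine catalytic. Even fully assembled enzyme can lack a functional N2 cluster.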